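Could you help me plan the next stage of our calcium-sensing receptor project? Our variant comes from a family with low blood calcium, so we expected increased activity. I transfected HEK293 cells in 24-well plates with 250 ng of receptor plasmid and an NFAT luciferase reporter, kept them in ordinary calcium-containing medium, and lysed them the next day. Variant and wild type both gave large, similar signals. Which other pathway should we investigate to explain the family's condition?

Most people would order more reporters, but first revisit NFAT. A day of overexpression can push both receptors to the assay's ceiling, erasing a severalfold difference. Transfect 100 ng each of receptor and reporter, and harvest about 9 hours later, even though signaling is indirect. Divide each reading by its 9-hour empty-vector control, take variant over wild type, and confirm matching protein levels. That timing has limited support, so go somewhat later if signals barely register. Alternatively, double receptor doses upward from 6 ng at 24 hours, holding total DNA constant. Change pathways only if the tie persists while responses are still rising.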